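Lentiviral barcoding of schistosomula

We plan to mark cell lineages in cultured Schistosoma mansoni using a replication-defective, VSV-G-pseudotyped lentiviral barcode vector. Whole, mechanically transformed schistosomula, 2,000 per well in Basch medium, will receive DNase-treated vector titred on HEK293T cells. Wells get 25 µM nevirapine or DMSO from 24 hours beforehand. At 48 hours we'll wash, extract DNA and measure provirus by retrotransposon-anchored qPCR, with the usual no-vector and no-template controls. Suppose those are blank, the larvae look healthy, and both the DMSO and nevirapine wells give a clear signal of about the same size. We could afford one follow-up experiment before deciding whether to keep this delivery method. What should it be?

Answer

Equal signals could mean either that the drug failed to stop real transduction or that your PCR detects something other than integration, so the follow-up has to separate those.

Assuming a standard HIV-1 vector, nevirapine's target is the same enzyme whatever the host, and 25 µM would be ample in HEK293T cells. But you are dosing an intact animal with a syncytial tegument and drug efflux pumps, in a rich medium. You don't know the concentration where reverse transcription happens, and healthy larvae tell you nothing about that. A higher dose or another inhibitor could leave you with the same ambiguity. The worm's own retrotransposons encode reverse transcriptases, but efficient copying of an incoming lentiviral genome by those seems a remote explanation.

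The vector stock also brings DNA with it. DNase can miss plasmid sheltered in VSV-G vesicles and reverse transcripts already inside particles, and both can stick to larvae through washing. Neither would respond to nevirapine or appear in your blanks. Anchoring doesn't fully exclude them, because the vector primer alone can copy unintegrated templates in the first round, and the nested qPCR can amplify that material. This is a real risk, and it prevents you from simply blaming drug access.

I would spend the experiment comparing your vector with an integrase-dead D64V version, prepared in parallel. It should bind, enter, reverse transcribe and carry contaminants similarly, while its defect requires no drug to reach anything. Match the doses by p24, since functional titres would be misleading, and run both sets of DNA with and without the retrotransposon primers.

Keep the method if the normal vector gives an anchor-dependent signal well above the mutant, and drop this protocol if they are alike. A positive result would support integration, though not yet in the dividing cells you need for lineages. I wouldn't bet heavily on either outcome, but I'm fairly sure this comparison will tell them apart.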